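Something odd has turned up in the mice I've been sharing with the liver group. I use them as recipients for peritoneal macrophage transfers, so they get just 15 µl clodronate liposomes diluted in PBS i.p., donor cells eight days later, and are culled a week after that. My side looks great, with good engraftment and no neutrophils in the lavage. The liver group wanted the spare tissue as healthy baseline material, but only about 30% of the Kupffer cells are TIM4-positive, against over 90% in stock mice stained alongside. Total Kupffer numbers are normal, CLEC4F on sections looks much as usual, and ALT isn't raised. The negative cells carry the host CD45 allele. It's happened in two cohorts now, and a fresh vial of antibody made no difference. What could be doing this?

Most likely your clodronate is reaching the liver and killing Kupffer cells. Liposomes drain through lymph into blood, and even a dose as small as yours can remove most of them within a day, with no neutrophils in the lavage. Host monocytes refill the niche and gain CLEC4F within about a week, but TIM4 takes weeks to months. At day 15 you would therefore see normal numbers, normal CLEC4F and many TIM4-negative host cells. ALT needn't rise, because hepatocytes are spared.

To confirm it, give two or three mice per group your usual clodronate, PBS liposomes or nothing, without donor cells. Count CLEC4F-positive cells on sections at 24 hours and check TIM4 in a second set at day 15. Early loss followed by TIM4-negative replacement only after clodronate would settle it. If those livers are normal, test the transfer alone, though that's a much less likely cause.

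The liver group should use untreated, age- and sex-matched mice for their baseline and flag data from both cohorts. Waiting longer won't reliably help, since the replacements remain monocyte-derived even once they express TIM4.

Your engraftment results should stand, but don't describe the depletion as confined to the cavity, and give control recipients the same clodronate for any systemic readout. Omental macrophages may be partly depleted too. If you need to spare the liver, use undepleted recipients and accept lower engraftment. You could try 5 to 10 µl while checking cavity and liver, but there may be no dose that empties one and spares the other.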